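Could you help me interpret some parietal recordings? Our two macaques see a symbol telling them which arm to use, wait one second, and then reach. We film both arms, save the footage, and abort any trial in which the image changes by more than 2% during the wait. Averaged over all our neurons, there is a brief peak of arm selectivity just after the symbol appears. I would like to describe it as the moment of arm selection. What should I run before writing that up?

Trials that pass a stillness threshold can contain tiny movements that differ by instruction, and their motor commands or sensory feedback can mimic selection.

For each monkey separately, extract both arms' motion from accepted trials, relative to a pre-cue baseline. Predict the instructed arm from cue and delay motion with cross-validated linear discriminant analysis, and compare accuracy with shuffled labels.

Then see whether your peak appears in a monkey whose motion is uninformative. If it appears only where motion predicts the arm, report it as possibly movement-related. Even chance decoding leaves isometric contraction open, which requires electromyography.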